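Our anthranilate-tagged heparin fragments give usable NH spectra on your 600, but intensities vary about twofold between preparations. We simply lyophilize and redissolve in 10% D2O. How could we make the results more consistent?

The likeliest cause is variation in pH, so I would desalt every preparation the same way and set the pH after redissolving. Lyophilized heparin fragments carry over variable amounts of acid, base and counterions. A few tenths of a pH unit can change an NH exchange rate twofold, and the tag's amine NH is particularly vulnerable.

Residual salts come next. Ammonium, acetate, bicarbonate and phosphate can catalyze exchange, and freeze-drying won't remove ammonium held as a counterion to sulfate. High salt also reduces probe sensitivity. The third possibility is simply concentration, since the weight of these hygroscopic solids is a poor guide to the amount of sugar.

Your existing spectra should help separate these. Compare each NH integral with the tag's aromatic signals. If that ratio varies, suspect exchange or water suppression. If everything rises and falls together, look at concentration or salt, with a longer 90 degree pulse pointing to salt.

For the next batch, add NaCl to about 0.5 M to displace other counterions, then desalt into water on Sephadex G-10, or G-25 for longer fragments. Lyophilize, redissolve in a fixed volume of 10% D2O with a known amount of DSS, and match concentrations by anthranilate absorbance. Titrate one sample from pH 5.5 to about 10 to find where your signals are best. The tag NH may prefer pH 9 to 9.5, probably because protonation drives its exchange, but heparin's own NH signals may fade sooner, so follow each one you need. Bring all the other samples to within 0.1 unit of the best value with dilute NaOH or HCl, and recheck after acquisition. If the pH drifts, use the lowest buffer concentration that holds it, starting around 2 mM. If you choose an alkaline pH, compare proton and carbon shifts with those at pH 6 to check the conformation, and neutralize before lyophilizing to avoid 2-O-desulfation.

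Keep the temperature and relaxation delay fixed, calibrate the pulse for each sample, and use flip-back WATERGATE without presaturation. Should one preparation still show broad lines, including its iduronate CH signals, try about 0.1 mM deuterated EDTA, because heparin readily picks up paramagnetic metals.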